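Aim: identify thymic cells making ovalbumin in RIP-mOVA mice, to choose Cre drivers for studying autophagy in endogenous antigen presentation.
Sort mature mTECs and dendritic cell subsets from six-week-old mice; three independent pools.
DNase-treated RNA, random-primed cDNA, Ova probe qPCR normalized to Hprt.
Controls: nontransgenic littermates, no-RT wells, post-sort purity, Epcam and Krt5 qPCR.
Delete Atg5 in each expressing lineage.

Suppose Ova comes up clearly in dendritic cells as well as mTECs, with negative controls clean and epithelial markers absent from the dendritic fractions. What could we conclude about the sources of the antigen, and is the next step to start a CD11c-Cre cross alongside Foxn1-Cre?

Clean no-RT wells would exclude transgene DNA, and negative littermates would exclude amplification of an unrelated mouse transcript. Absent Epcam and Krt5, together with good sort purity, would make stray mTECs or engulfed epithelial RNA unlikely. The dendritic cells would then probably be transcribing the Ova sequence themselves.

But does the same amplicon mean the same thing in both populations? Mature mTECs can activate the insulin promoter and produce a message encoding membrane ovalbumin. Dendritic cells might instead transcribe the integrated construct from a neighboring or cryptic promoter, yielding readthrough, truncated or antisense RNA. Random priming copies all of these, and a short probe assay cannot tell them from a translatable message. Each would require both the transgene and reverse transcription, so every listed control would pass.

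The result would thus establish Ova-containing RNA while leaving antigen production open. That gap matters for the cross, because deleting Atg5 with CD11c-Cre could alter the handling of ovalbumin acquired from mTECs. A phenotype might then be credited to endogenous presentation in cells that never made the protein.

Would staining the sorted cells, or offering them to T cells, settle it? In these mice it would not, since thymic dendritic cells pick up epithelial antigen. Mapping the transcript would be informative but would still not demonstrate translation. The cleaner test is to remove the epithelial source by putting RIP-mOVA marrow into nontransgenic hosts. That takes about two months, considerably less than breeding and analyzing a conditional line.

I would start Foxn1-Cre now and hold CD11c-Cre for that one experiment. Test whether thymic dendritic cells from the chimeras stimulate OT-I and OT-II cells without added antigen, using nontransgenic marrow as the baseline and peptide-pulsed cells to show responsiveness. If OT-II responds, start the cross. An OT-I response alone would indicate synthesis, but would justify the cross only if class I presentation is part of the aim. If neither responds, there is no functional evidence for a dendritic source, and the project should proceed with Foxn1-Cre alone.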